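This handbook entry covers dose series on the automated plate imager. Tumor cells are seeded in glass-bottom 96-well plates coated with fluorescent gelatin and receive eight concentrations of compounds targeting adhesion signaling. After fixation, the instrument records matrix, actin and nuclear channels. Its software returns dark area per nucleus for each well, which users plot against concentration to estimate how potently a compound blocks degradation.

1. Review raw matrix and actin images at every dose before running the software. Treated cells may tear a coating that survives in vehicle wells, and counting those gaps can flatten or invert the curve.
2. Classify gaps with well identities hidden, so that expectations cannot guide you. Sharp edges adjoining bright folds suggest tearing, while unrimmed spots near actin puncta suggest digestion.
3. Remove tears and folds from the background model and the degradation mask, because they distort both. Do not rely on a size gate, which also rejects merged digestion.
4. Apply one threshold, and divide digested area by nuclei from the same accepted regions so that numerator and denominator match. Record the percentage of invadopodia-forming cells too, as it can behave differently.
5. Plot torn area and the excluded cell fraction against dose. Compare curves with and without exclusion across independent plates, because masking may remove the strongest responders.
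6. Check ambiguous doses with GM6001, since the visual criteria lack validation. Tears should persist as digestion fades.
7. Leave inseparable wells out of the fit and report them as unquantifiable. If tearing dominates, pilot shorter incubation or stronger crosslinking throughout, so that doses stay comparable.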